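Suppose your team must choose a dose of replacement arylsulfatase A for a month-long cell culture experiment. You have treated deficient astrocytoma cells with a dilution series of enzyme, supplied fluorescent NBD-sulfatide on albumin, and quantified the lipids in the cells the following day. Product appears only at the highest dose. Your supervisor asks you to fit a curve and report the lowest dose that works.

Before you fit anything, ask where the product went. These fluorescent metabolites mostly leave the cell. At low doses, the little that stays behind may be undetectable, and you would end up recommending more enzyme than you need.

Then ask how much substrate got in. Sulfatide carries a negative charge, and you already know how to deliver something negatively charged, because you have transfected DNA. With FuGENE HD, you can expect three or four times what albumin delivers, probably because positively charged complexes stick to the cell surface. Don't assume that any transfection reagent will do equally well.

So here is your new experiment. For every subconfluent 35 millimeter dish, dissolve 5 nanomoles of dry NBD-sulfatide in 1.5 microliters of methanol. Mix in 1.5 microliters of FuGENE HD, and add that to medium without phenol red. Give the cells six hours at 37 degrees, wash them, and leave them in fresh medium for eighteen hours.

Now keep that medium, because it is your sample. Run it over a conditioned C18 column, wash with 4 millimolar hydrochloric acid, and elute with equal parts chloroform and methanol. Dry it, redissolve it, and spot a TLC plate alongside labeled sulfatide, galactosylceramide and fatty acid. Develop in chloroform, methanol and acetic acid at 190 to 9 to 1. Excite at about 473 nanometers and read at 537.

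Untreated cells should release almost no product, and corrected cells should give you galactosylceramide, which matters because fatty acid alone doesn't prove that your enzyme acted. Fit released product against dose, and make your choice from that curve.

The loading advantage rests on slim evidence, so start with a small pilot beside albumin. Vary complexing time, serum and reagent ratio, compare viability and uptake per milligram of protein, and confirm under the microscope that label reaches perinuclear vesicles.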